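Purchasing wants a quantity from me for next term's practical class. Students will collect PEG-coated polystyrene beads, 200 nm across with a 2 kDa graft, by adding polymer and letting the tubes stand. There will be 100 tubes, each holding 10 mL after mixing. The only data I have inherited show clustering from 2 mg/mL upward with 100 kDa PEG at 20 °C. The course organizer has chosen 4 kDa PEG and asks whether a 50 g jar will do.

The order depends on the dose, and ordinary coil-size scaling would wrongly tell me that one jar is enough. With these grafted beads, I should multiply the long-chain threshold by 40–50, giving 80–100 mg/mL. Our total volume is one liter, so merely reaching onset takes 80–100 g. I'll request 250 g, enough for 150 mg/mL plus a pilot. That multiplier is only a rough guide from one bead type, so before writing the handout I'll try 40–150 mg/mL from a 300 mg/mL stock and see which doses settle promptly.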